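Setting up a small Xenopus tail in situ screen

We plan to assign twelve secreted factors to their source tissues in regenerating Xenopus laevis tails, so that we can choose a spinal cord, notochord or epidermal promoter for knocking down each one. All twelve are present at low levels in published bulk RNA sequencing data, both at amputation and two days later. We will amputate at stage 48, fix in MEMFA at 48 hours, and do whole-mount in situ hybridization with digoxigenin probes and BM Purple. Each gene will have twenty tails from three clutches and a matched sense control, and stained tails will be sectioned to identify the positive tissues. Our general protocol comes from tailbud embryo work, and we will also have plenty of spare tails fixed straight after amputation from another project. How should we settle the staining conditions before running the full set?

The step most likely to decide your tissue assignments is proteinase K. A stage 48 tail has a thin, exposed epidermis, a spinal cord buried between muscle blocks, and a notochord inside a tough collagenous sheath. Longer digestion improves access to the deep tissues, but it also strips epidermis and lets RNA escape, so signal rises and then falls, probably at different times in each tissue. A tailbud protocol could therefore give you convincing epidermal staining while missing a notochord source. Sectioning afterwards cannot reveal a transcript the probe never reached, and sense controls say nothing about false negatives.

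The spare tails look ideal for working this out, especially as all twelve genes are expressed at amputation. However, they have an open cut face through which reagents can enter the notochord and spinal cord. By 48 hours that face is sealed by wound epidermis, and the tip contains delicate new tissue. Conditions chosen on fresh stumps could be too mild for the sealed interior or too harsh for the regenerate. Similar bulk expression at the two times does not make them equally permeable.

Extending BM Purple development is unlikely to rescue poor access. It helps with scarce transcripts until background catches up, but it favors whichever tissue already received probe. Variation between animals worries me less, as twenty tails from three clutches should cover it, although all twenty would share a penetration bias.

I would amputate an extra batch and run the pilot on 48 hour tails, fixed exactly as for the screen. Hold enzyme concentration and temperature constant and try zero, half, one, two and four times your usual digestion time. Use known markers for the three tissues, such as sox2 for spinal cord, shh for notochord and floor plate, and a larval keratin for epidermis, plus one of your weak candidates to set development time. Section them and choose the shortest digestion that stains the deep tissues while preserving the epidermis and regenerate.

As one check, hybridize the same probes directly to sections of a few sibling tails, where access is much more even. I am fairly sure the pilot is worth the extra animals, but less sure that one digestion will suit all three tissues. If none matches the section pattern, run the screen on sections.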